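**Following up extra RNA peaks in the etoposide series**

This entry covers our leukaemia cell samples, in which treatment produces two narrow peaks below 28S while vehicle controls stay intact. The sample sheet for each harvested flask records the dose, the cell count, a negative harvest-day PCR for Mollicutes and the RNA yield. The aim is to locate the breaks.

1. Read the sample sheet, because sharp bands can mislead when Mycoplasma has altered the normally diffuse response to chemotherapy. The Mollicutes PCR covers Mycoplasma, and these very flasks were negative, so proceed with mapping.

2. Blot treated and vehicle RNA side by side, so that background bands can be recognized.

3. Probe for both ends of 28S rRNA, since this shows whether each fragment carries one of them.

4. Estimate the cut positions from fragment lengths and refine them by primer extension. Discrete products in clean cells justify investigating specific cleavage.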